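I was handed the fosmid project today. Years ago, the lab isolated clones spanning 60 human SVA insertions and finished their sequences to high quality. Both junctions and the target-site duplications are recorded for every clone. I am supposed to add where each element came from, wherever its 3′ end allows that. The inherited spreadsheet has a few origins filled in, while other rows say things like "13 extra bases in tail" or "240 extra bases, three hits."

Thirteen extra bases is just the size of a target-site duplication (TSD). That could be the parent's TSD, carried along as a complete transduction, since these can be as small as 9 bp or so. Finished clones should preserve it as well as any genome assembly would. If I insisted on 30 bp and one hit, I would lose both kinds of row.

I can't map 13 bases across a genome, so I'll pick plausible parents by subfamily and shared variants and align the whole insertion, keeping their flanks attached. I want the extra bases to start exactly where the parent's tail ends, with its TSD rather than my clone's. Lone substitutions in poly(A) won't count, and nonmatching segments stay unresolved. I don't know the false-call rate, so I'll try unrelated SVA flanks too.

The three hits might be one origin and two siblings. I'll strike out any followed by poly(A) or sitting with an SVA between one pair of TSDs, then look for the survivor in chimpanzee. A clear origin goes in the spreadsheet even without an SVA upstream, because the source could be rare or lost.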